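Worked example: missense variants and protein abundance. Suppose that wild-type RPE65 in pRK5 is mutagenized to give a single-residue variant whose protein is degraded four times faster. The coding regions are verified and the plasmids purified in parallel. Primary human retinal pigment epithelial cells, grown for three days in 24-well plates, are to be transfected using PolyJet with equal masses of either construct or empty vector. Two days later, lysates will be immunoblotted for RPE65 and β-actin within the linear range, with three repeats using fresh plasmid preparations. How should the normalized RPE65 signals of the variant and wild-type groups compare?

Protein abundance reflects synthesis and removal. With the same promoter and nearly identical transcripts, synthesis should be similar, so fourfold faster degradation gives one quarter as much protein at steady state. Two days may not be enough to reach that limit. Assuming roughly constant synthesis, a wild-type half-life of 12 hours gives a variant-to-wild-type ratio of about 0.27, while a half-life of 24 hours gives about 0.33.

Unequal DNA delivery could distort the comparison, and β-actin would not correct it. However, a codon substitution leaves plasmid size and charge essentially unchanged, and parallel purification with fresh preparations makes a consistent quality difference unlikely. Delivery would have to differ by roughly threefold to erase or mimic the effect, well beyond the expected variation.

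Endogenous RPE65 could also compress the difference, particularly if few cells are transfected. Although it is abundant in native pigment epithelium, its expression falls sharply in ordinary culture, and three days after plating is too short for expanded cells to redifferentiate. The strong CMV promoter in pRK5 should dominate, and the empty-vector lane directly measures any remaining contribution.

The variant should therefore give a clearly lower actin-normalized RPE65 signal, roughly one quarter to one third of wild type after subtraction of any empty-vector signal, which should be faint or absent.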